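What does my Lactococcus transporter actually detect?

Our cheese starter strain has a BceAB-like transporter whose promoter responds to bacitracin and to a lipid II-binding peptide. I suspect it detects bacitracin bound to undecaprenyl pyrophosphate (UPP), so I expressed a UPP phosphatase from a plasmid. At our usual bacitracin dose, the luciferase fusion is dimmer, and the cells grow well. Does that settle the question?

Best answer: It is still open. Surplus phosphatase can halve a reporter's output nonspecifically in cells with normal growth and viability. At low occupancy, the complex concentration is roughly [drug][UPP]/Kd, so changing UPP should change how much drug you need.

Try raising UPP by deleting its main phosphatase, which may give a clearer answer than depletion. Titrate subinhibitory bacitracin, from zero to the plateau if possible, in the parent, mutant, complemented mutant and overproducer. Read luminescence per OD once it first steadies.

Note the raw plateaus, scale each curve from 0 to 100, and fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare shared and separate EC50 fits by F test. Then do the same with your lipid II binder.

A lower mutant EC50 for bacitracin alone, with the curve shape preserved, supports UPP dependence. Lower plateaus for both drugs with overlapping scaled curves indicate a general effect.

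This reasoning rests on Bacillus subtilis, and results from other labs are mixed, so check that any shift repeats in independent Lactococcus mutants.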